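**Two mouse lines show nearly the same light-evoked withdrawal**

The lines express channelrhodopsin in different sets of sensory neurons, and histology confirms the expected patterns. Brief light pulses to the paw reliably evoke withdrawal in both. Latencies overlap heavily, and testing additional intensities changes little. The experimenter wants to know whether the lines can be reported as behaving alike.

**Possible cause:** Square pulses synchronize afferent firing and can conceal differences that emerge when light builds gradually. Changing brightness leaves that abrupt onset in place.

**Remedy:** Test ramps alongside pulses, and measure how consistent each animal is.

1. Mount the source and fix the spot size, because handheld light wavers.
2. Find each mouse's 50% threshold with 100 ms pulses, five at each of five intensities. Begin low, as thresholds can fall below 0.5 mW/mm² with a 5 mm spot. Follow with three pulses at each of several higher levels.
3. Program I(t) = Imax × t/T, where T = 15 s. Pilot Imax so that the faster line responds in roughly 1–2 s, and use that ramp for every group.
4. Deliver at least seven ramps per mouse, counterbalanced with pulses. Record throughout and stop the light at withdrawal. Wait at least two minutes between trials, filming licking and guarding.
5. Censor nonresponses at the cutoff and report their frequency. Deleting them erases the slow tail.
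6. Plot cumulative latencies by waveform, marking individuals. Compare ramp medians and coefficients of variation (SD/mean), using one value of each per mouse.
7. Split pulse latencies at the histogram trough, near 75 ms, and report each cluster's proportion and latency.
8. Confirm that the paw remained lit during late responses, particularly on mesh. Look for drift over trials, and expose opsin-negative mice to the whole ramp to check for heating.

**Interpretation:** One line may respond steadily under ramps while individuals of the other swing between early and late. Later withdrawal need not mean less pain, since it can accompany more licking. Opsin desensitization may also affect timing.

**Limits:** Evidence is sparse, and some lines may not separate. Treat the pilot target and rest interval as starting points. Keep pulses for thresholds and millisecond reflex timing.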